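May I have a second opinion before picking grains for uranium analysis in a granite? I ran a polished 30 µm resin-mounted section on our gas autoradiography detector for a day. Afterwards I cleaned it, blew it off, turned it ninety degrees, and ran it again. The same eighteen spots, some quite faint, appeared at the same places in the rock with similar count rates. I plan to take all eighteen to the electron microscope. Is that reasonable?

Yes, take all eighteen. Turning a sample can give false reassurance when the section is thicker than about 100 µm, because air pockets can then produce faint spots that turn with it. Those betray themselves through a count rate that grows for several hours before stabilizing. Your section is only 30 µm thick, well within the range where pockets are rarely a problem, so faintness is no reason to doubt these targets.

Your repeat also addresses the other usual suspects. A detector fault would not follow the rock, and loose dust is very unlikely to return to identical positions after cleaning.

Align the autoradiograph with a backscattered electron image using the section's corners, then collect elemental maps at each position. Look for uranium and thorium, and for common hosts such as zircon and monazite. Do not thin the section further, since you could lose those grains.

Keep any unmatched spot in your records, because autoradiography can detect sources that elemental mapping misses. When you write up, state the thickness and explain that uranium alphas sample only about the uppermost 20 µm.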